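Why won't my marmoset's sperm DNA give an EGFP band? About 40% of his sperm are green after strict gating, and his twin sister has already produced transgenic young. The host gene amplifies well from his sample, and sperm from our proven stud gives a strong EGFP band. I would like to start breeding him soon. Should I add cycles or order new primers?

Results like these can arise when a non-carrier receives blood stem cells from a transgenic twin in the womb. Her immune cells might deposit fluorescent protein on his sperm, though that mechanism is unproven and observations are scarce. Your PCR may well be right.

Check his skin fibroblasts: culture, freeze, thaw and regrow them for five days or longer to deplete her cells, then amplify EGFP and a host gene. If EGFP is absent there too, expect no transmission, and choose a male whose sperm and fibroblasts are both PCR-positive.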